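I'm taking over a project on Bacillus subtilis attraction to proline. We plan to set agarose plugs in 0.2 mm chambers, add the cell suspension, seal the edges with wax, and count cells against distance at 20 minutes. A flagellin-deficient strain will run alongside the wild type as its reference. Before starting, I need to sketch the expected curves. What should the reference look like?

Evaporation currents would be the obvious worry, but the wax seal deals with those. What makes me hesitate over drawing a horizontal line is that these cells depend on the filling flow to carry them right up to a wall. Flow probably leaves some old liquid standing at a wall, and a passive, micron-sized object takes a very long time to wander across it.

With non-swimming E. coli, this kind of assembly can leave an essentially unoccupied band next to the gel. The evidence is narrow and the explanation untested, so for Bacillus I have only a suspicion, and no width to predict. Still, my mutant has no better means of getting across. If it falls short while the wild type swims in, I'll overstate attraction to proline.

I'll pencil in a curve that starts near zero and rises to a plateau, then check it around a buffer-only plug. If loading creates a gap, it should show at once, cell-sized inert beads should be missing from it too, and swimmers should enter. I'll use 10 µm bins from the visible gel boundary and take the half-plateau distance as its width. For the baseline near the source, I'll use non-responding swimmers: wild type with buffer plugs, and a motile proline-receptor mutant with proline plugs, about four plugs each, all at 20 minutes.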